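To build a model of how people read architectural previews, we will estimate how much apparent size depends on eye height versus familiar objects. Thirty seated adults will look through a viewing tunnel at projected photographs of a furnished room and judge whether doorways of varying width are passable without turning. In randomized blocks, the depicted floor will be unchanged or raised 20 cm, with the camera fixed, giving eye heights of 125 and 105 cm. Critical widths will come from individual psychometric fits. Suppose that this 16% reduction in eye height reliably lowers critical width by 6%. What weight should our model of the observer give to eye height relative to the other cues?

We are measuring the doorway width at which an observer switches from yes to no. If size were scaled entirely by eye height, that width would fall in proportion to it, by 16%. We see 6%, so the tempting weight is 6/16, about 0.38, or 0.35 in logarithmic units, with the remainder going to familiar objects.

Noise is not our main concern, since the shift is reliable, and randomized blocks protect against practice and fatigue. Shoulder width and a constant proportional safety margin cancel within each person. Using photographs is also reasonable, because architectural previews are what we want to model.

But which observers would give us 6%? One combines a fully registered change in eye height with furniture that signals unchanged size. Another ignores furniture and relies wholly on eye height, but registers only about 7.5 cm of the 20 cm floor rise, because the chair and the real floor underfoot say that the ground has not moved. The tunnel hides the surroundings without removing that bodily information. A third relies partly on the doorway's width on the screen, which stays the same for a given doorway because the camera is fixed, or tends to split the offered widths into similar numbers of yes and no responses in every block.

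All three could produce clean psychometric curves and the same shift, although their weights on eye height range from about a third to one, and two make no use of familiar objects. Our ratio is a cue weight only if the manipulation moved that cue by its full nominal amount and left the others alone. We have not established this, and we never varied familiar size.

We can use about 0.35 as the sensitivity to depicted eye height in this display, but adopting it as the observer's weight risks understating eye height and overcrediting furniture. Before fixing relative weights, we should measure the perceived floor shift and vary furniture scale independently.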